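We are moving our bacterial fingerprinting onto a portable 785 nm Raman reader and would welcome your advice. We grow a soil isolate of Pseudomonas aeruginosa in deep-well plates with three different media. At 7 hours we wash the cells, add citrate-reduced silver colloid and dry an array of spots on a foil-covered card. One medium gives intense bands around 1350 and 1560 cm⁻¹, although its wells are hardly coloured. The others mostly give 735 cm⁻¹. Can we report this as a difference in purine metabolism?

The customary move is to fit purines and dismiss pigment because the cells were washed and the wells pale. Neither observation excludes it. Whatever the reader, drying with silver appears to release cell contents, and pyocyanin can dominate during late exponential growth yet become minor after the broth colours. Your media may simply have reached different phases by 7 hours.

Begin by recording pyocyanin and nucleobase standards on your cards and matching whole patterns. Look for pyocyanin near 1350, 1560 and 1600 cm⁻¹.

Then start each medium at optical density 0.15, follow its growth and harvest in early exponential, late exponential and stationary phase. Evidence on timing is narrow, so determine it in your plates. Equalise harvests to 0.3 and verify by plating, because rescaling spectra cannot undo competition for silver. Keep drying time fixed within 90–180 minutes and average several ring positions.

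Read plain colloid, each medium, filtered final washes and liquid from undried cell–colloid mixtures. Bands confined to dried cells point to release. Compare media at matched phases, in triplicate on three days, before claiming anything about purines.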